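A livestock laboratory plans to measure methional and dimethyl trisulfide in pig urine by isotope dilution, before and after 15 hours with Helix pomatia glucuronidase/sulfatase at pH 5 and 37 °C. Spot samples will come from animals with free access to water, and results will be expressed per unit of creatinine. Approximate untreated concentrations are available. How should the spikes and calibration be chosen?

Differences in drinking will dilute the samples unequally, but the creatinine correction already addresses that. The harder matter is that the standards must suit a mixture that has been incubated with a broadly acting preparation. In such cases, an analyte's structure is a poor guide to how much will appear, because it says little about which other constituents could give rise to it.

An analyst who sees no conjugation site on either sulfur compound would probably spike at untreated levels. If the compounds do increase, the treated samples will contain too little standard and may exceed the curve.

In healthy human urine, this treatment raises methional about elevenfold and dimethyl trisulfide about sixteenfold, by an unknown route. A similar rise in pigs is only a suspicion, so the spikes must be set by measuring release in pig urine itself.

Split urine from several animals into treated and untreated portions. Spike the untreated ones at expected concentration times volume. For the treated ones, multiply provisionally by 11 or 16, and add the standards after incubation. Calibrate analyte-to-standard ratios from 1:5 to 5:1, repeat with adjusted spikes until samples lie near 1:1, and use those amounts to prepare two separate working mixtures.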